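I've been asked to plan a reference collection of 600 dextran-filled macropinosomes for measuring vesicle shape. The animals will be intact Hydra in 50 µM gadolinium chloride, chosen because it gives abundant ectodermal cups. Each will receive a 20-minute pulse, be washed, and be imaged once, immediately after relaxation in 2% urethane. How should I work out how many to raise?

Urethane toxicity is the obvious worry, but immediate imaging keeps that exposure brief. What bothers me more is that the treatment was picked for a precursor, when I need the end product. A process can look healthy at its opening stage and fail further along, making early evidence too optimistic. I remember that cytomegalovirus can stick normally to chilled cells even when an inhibitor lowers retention in the warm, possibly because firmer binding is a separate step.

My cups resemble that first sticking, and only cargo held after washing counts as success. If I assumed a threefold gain from cups and got none, I'd collect about 200 vesicles.

In intact Hydra, this dose does markedly increase cups, but filled macropinosomes don't detectably increase after this pulse. Stalled cups might explain it, though that's unresolved. I'll count vesicles per untreated animal over my intended imaging area, divide 600 by that figure, and raise that many for treatment. I'll check the yield in the first treated batch, and scale down only if a side-by-side dextran pilot across three preparations shows a gain.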